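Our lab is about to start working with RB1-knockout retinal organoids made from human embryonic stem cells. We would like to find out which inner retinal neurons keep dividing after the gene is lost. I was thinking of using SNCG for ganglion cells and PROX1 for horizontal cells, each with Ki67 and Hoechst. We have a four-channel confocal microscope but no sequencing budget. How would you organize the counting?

Give your fourth channel to a cone marker. The dividing cone precursors in these knockouts make SNCG and PROX1, so your three-color images would show an apparent rise in dividing neurons, even though those lineages make up a smaller share by sequencing.

1. Try RXRγ, which can show the overlap but is unproven for adjusting counts. Keep it if it stains the tumor-like cells and not control ganglion or horizontal cells. Otherwise, test CRX or OTX2.
2. Apply it with Hoechst, Ki67 and one lineage antibody on every slide you score, and collect z-stacks so that you can tell which signals share a cell.
3. Split the SNCG+ or PROX1+ cells by cone staining. The negative ones are your candidate neurons.
4. Use another panel to flag cycling candidates that express VSX2, as these are probably progenitors.
5. Calculate the cone-positive proportion of each lineage count, the Ki67+ proportion of each class, and totals per organoid.

Base your neuronal comparison on the remaining candidates, and plot the cone-positive cells beside them as a separate population.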